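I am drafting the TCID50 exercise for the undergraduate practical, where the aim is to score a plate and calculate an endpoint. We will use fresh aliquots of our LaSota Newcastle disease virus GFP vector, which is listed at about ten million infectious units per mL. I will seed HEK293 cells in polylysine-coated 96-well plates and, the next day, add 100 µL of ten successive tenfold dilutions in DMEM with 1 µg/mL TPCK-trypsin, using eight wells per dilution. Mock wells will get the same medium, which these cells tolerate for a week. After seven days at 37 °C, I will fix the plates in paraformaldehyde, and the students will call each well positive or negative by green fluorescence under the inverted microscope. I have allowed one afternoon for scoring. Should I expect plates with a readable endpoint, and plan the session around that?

At the listed titre, 100 µL of undiluted stock holds about a million infectious units. Your sixth dilution will therefore deliver about one per well, making roughly five of eight wells positive, and the seventh will usually give none or one. Even if the titre on your cells differs a hundredfold either way, the transition stays on the plate. Fresh aliquots make a larger loss unlikely.

LaSota needs an external protease to activate its fusion protein and spread in these cells, and you have supplied trypsin in medium without serum to inhibit it. Its activity will decline over the week, but a few early rounds of infection should turn one infected cell into a visible patch. You already know that the cells tolerate this medium for seven days, and the polylysine will help them stay attached during fixation.

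Could infection destroy the cells and take the signal with them? That is most plausible in the first few dilutions, where nearly every cell is infected at once. The endpoint, however, is determined by wells that begin with one or a few infectious units, where infection takes days to build and green cells should remain. A stripped well at the concentrated end would look obviously different from an intact mock monolayer, so it is unlikely to confuse the calculation for long. GFP generally remains fluorescent after ordinary paraformaldehyde fixation, and the mocks will show students how much background to ignore. Since each call is simply positive or negative, some dimming matters little. At around twenty seconds per well, a plate takes about half an hour of microscope time, leaving room for the arithmetic.

I would expect readable plates, with the endpoint near the sixth dilution, and I am more confident of the readability than of that exact position. Plan the afternoon around the protocol as written. Just tell the students to bring you any well that has lost its cells before they mark it negative.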